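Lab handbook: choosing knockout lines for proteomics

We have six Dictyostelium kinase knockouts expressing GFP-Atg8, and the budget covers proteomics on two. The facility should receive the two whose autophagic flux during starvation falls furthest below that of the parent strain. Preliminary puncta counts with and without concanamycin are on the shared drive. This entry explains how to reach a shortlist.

Validate the exposure before ranking anything. Prolonged treatment can create nonautophagic puncta, making a badly impaired line look competent.

1. Starve the parent and an atg1 knockout carrying the same reporter, sampling drug and vehicle at 30, 60, 90 and 120 minutes in three experiments. The atg1 cells cannot form autophagosomes, so their response exposes side effects. Watch their viability, because they starve poorly.
2. Calculate Δ, mean puncta with drug minus vehicle. Subtraction removes existing aggregates.
3. Set the minimum where parental Δ is reproducibly positive and lysosomes loaded with FITC-dextran and TRITC-dextran turn yellow. This establishes a working block.
4. Set the maximum where atg1 Δ leaves zero, or sooner if counts plateau or cells deteriorate. Stop there even with incomplete inhibition, because later gains are ambiguous.
5. Test one intermediate time. The confidence interval for atg1 Δ must exclude effects that could reorder the shortlist.
6. Count all lines at that time and rank by log2(drug mean/vehicle mean). Inspect Δ and both means too, since high baselines depress ratios.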